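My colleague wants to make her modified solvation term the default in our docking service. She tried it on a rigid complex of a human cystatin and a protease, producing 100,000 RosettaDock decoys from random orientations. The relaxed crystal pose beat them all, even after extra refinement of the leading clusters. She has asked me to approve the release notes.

I would postpone approval. Her native was handed its funnel, while rivals had to be found by chance, so deeper false funnels could remain unseen. Extra refinement only improves basins already reached.

She should generate rivals by low-resolution, rigid-body replica exchange, using three temperatures and four independent starts. After dropping the hottest level and interchain scores above +10, she should refine every remaining pose exactly as she refines the native. Provisional approval requires repeated binding and unbinding, agreement between runs, and a native basin clearly lowest in interface energy. Any clearly deeper rival fails the term.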